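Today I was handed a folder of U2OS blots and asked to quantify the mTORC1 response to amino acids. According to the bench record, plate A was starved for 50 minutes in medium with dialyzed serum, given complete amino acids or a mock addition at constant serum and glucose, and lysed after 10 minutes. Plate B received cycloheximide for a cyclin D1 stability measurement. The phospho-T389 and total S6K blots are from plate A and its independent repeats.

I should quantify these blots in the ordinary way and report the difference as the amino acid response. For each lane, I'll subtract background and divide phospho-T389 by total S6K, using exposures within the linear range. Then I'll compare refed with mock-treated cells within each repeat and show the spread across repeats.

The mention of cycloheximide did make me reread the record. When that drug is used to make amino acids pile up inside cells, it also stops production of NPRL2, one of the GATOR1 proteins that hold mTORC1 in check. NPRL2 can decline within minutes, at least in tagged, overexpressed form, so stronger S6K phosphorylation could then partly reflect a lost inhibitor. For such samples I would want NPRL2 measured over time.

However, the drug went only onto plate B, and none of my lanes came from there. The cells on plate A received their amino acids directly and never met a translation inhibitor. I have no reason to request an NPRL2 blot or qualify the result on that account, so I'll make the figure.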